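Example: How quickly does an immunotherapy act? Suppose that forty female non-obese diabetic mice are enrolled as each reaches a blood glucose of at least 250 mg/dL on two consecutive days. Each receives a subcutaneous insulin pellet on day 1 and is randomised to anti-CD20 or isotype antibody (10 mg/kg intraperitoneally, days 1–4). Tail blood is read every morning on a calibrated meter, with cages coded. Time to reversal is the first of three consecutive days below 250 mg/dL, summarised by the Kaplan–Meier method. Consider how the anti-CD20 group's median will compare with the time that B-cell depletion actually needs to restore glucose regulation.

Start with what each treatment does to the morning reading. Anti-CD20 removes circulating B cells within days, but it does not lower glucose directly. Any benefit requires the T-cell attack on the islets to subside and the surviving beta cells to recover, which would plausibly take a week to several weeks, and may never happen in many mice. An insulin pellet lowers glucose within hours and typically keeps releasing insulin for roughly a month.

Could the pellet alone satisfy the definition of reversal? It would only have to hold glucose below 250 mg/dL for three mornings, and that is what it is implanted to do. With an adequate dose, most mice will begin their qualifying run on about day 2, before the antibody course has finished. The Kaplan–Meier analysis records the event then, and neither later recovery nor relapse changes it.

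Giving pellets to both groups does not rescue the comparison. The isotype mice will also “reverse” almost at once, leaving two nearly overlapping curves whether or not anti-CD20 works. Coding the cages and calibrating the meter make the readings trustworthy, but cannot reveal where the insulin came from.

To measure the antibody's effect, reversal must mean sustained glucose control without supplied insulin. We could remove the pellets at a fixed time and compare the proportions that remain below threshold over the following weeks. Estimating when control returns would need scheduled withdrawals, or short-acting insulin support that can be paused for testing.

As designed, the anti-CD20 median will be roughly two days, about the same as the control median and much shorter than any true recovery time. It measures how quickly the insulin pellet acts.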